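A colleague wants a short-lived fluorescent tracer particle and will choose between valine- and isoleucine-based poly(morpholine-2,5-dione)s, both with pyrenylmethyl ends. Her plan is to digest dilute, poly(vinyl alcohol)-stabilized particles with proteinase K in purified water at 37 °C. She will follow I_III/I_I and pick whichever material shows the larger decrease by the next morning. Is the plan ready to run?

The selection rule needs changing. These particles start near a water-like 0.6, and digestion raises the ratio to a peak before it slips partway back, so an overnight difference can mislead. She should first compare triplicates with and without 2 mM NaOH over 24 hours at 37 °C, alongside dynamic light scattering (DLS). Base is untested on these two polymers. If only treated samples rise and lose count rate, she should record full enzyme curves and choose the earlier peak, remembering that about a third of the count rate remains there. Otherwise, she should choose by DLS.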